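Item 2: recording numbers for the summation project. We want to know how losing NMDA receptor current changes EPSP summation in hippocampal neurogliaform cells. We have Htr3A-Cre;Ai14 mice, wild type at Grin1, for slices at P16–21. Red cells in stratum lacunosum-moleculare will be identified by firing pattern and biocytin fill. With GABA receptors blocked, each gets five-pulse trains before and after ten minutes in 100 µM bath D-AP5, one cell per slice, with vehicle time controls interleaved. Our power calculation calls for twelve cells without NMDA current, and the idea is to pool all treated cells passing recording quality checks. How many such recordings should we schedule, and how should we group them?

Whether twelve treated cells count as twelve cells without NMDA current depends on how reliably the current is removed. If you were deleting Grin1 with this Cre line, incomplete recombination or lingering protein could leave a mixture of affected and unaffected cells. Here Grin1 is wild type and Cre only supplies the red label. The block comes from the bath, so it applies to every recorded cell regardless of its recombination history.

D-AP5 is competitive, which raises the possibility that glutamate accumulating during a train could overcome it. At 100 µM, though, you have a generous concentration for synaptic responses to five pulses, and ten minutes is ordinarily enough for equilibration in a perfused slice. Subunit differences at P16–21 should not produce a resistant class of cells at that dose. I see no reason to confirm the block in each cell, and sorting cells by how much their EPSPs changed would select on the outcome itself.

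Cell identity is a more plausible source of mixing, because Htr3A-Cre labels several interneuron types, but your firing patterns and fills address that. The line favours neurogliaform cells derived from the caudal ganglionic eminence, so that is the population your result describes. Blocking GABA receptors removes changes in inhibition as an explanation, and using one cell per slice prevents drug carryover. Rundown during whole-cell recording could mimic reduced summation, which is exactly what the interleaved vehicle recordings will measure.

The power calculation therefore needs no inflation for cells that escape the drug. Some attempts will fail on access resistance or morphology, as in any patching study, but those simply get replaced and do not count towards the total.

Schedule twelve accepted D-AP5 recordings and pool them as one treated group, with each cell serving as its own baseline. Keep the interleaved vehicle cells as a separate group, twelve if you are matching numbers, and compare the before-to-after change in summation between the two.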